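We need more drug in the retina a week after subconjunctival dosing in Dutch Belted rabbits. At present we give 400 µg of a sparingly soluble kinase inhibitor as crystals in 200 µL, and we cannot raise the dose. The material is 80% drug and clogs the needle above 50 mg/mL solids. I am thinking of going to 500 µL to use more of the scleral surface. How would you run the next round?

I would go down to 10 µL, the least that holds your dose: 0.4 mg ÷ (0.8 × 50 mg/mL). Further dilution is likely to cost you exposure, whereas concentrating could multiply it several times. The suspected reason is that a sprawling bleb meets more of the conjunctiva's blood and lymph supply and empties sooner.

Verify that 10 µL dispenses reliably, then compare it with your current 200 µL at the same posterior site, keeping drug and excipient masses equal. The effect has narrow experimental support, so let your own day 7 retinas decide.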